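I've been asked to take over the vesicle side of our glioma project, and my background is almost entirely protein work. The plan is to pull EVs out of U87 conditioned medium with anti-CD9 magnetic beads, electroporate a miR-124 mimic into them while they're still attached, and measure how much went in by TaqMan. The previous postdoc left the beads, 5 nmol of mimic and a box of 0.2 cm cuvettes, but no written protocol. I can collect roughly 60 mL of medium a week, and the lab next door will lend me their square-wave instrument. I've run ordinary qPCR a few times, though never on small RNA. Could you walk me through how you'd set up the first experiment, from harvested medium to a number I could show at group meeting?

Aim first to show that pulsing gives more nuclease-protected miR-124 than the controls. Mimic can precipitate during the pulse, and enough can stay stuck to the beads after washing and digestion to hide real loading, so block them before adding it. You'll need poly(A) carrier RNA, a small RNA extraction kit, Benzonase, a cel-miR-39 spike, and classic stem-loop TaqMan assays for both miRNAs with the matching RT kit (the carrier may interfere with poly(A)-tailing versions). Dissolve the mimic in 250 µL of nuclease-free water for 20 µM and freeze aliquots, keeping them away from your PCR bench.

Collect 60 mL of serum-free or EV-depleted medium after 48 hours. Spin at 300 g for 10 minutes and 2,000 g for 20, then concentrate to about 1 mL on a 100 kDa filter. Save some for particle counting, and rotate the rest overnight at 4 °C with the manufacturer's recommended amount of beads. Confirm capture by blotting for syntenin or ALIX, because CD9 can be modest in U87.

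Wash and divide into duplicates of four conditions: pulsed with mimic, unpulsed with mimic, pulsed without mimic, and pulsed with mimic for later detergent treatment. Also pulse mimic with EV-free beads, which tend to overestimate sticking. Block each in 50 µL of low-salt sucrose buffer with 25 µg/mL poly(A) for 5 minutes at room temperature, keeping an extra unpulsed pair unblocked to check that it helps with your beads. Leave the carrier in and make up to 100 µL with cold buffer, 50 pmol of mimic and 1 mM EDTA to limit precipitation. Compare 200 and 600 V (1 and 3 kV/cm), as the higher field may load more. Start with one 5 ms pulse, shortening it if buffer alone arcs, and resuspend the beads just beforehand.

Rest for 30 minutes, wash once, and digest with Benzonase in buffer containing 2 mM magnesium for 30 minutes at 37 °C, adding 1% Triton to the detergent tubes. Wash, change tubes, lyse on the beads, add the spike and extract. Each miRNA needs its own RT primer in the classic TaqMan format. Run water blanks and a tenfold mimic dilution series through RT and PCR.

Show spike-corrected copies per mL of starting medium for every condition. Convincing loading is several times the blocked unpulsed value and disappears with detergent. If it's flat, pulse before capture, without poly(A), then repeat the best condition on three harvests.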